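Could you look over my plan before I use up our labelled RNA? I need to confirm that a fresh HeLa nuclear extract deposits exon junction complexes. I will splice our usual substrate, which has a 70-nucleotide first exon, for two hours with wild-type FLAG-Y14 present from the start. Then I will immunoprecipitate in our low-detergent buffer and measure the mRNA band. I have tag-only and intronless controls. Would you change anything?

Go ahead with your usual buffer. Mild conditions mislead when eIF4A3 is the bait, because it can recover stalled splicing substrates without having clamped onto them. That calls for 1% Empigen BB, which leaves deposited complexes intact and dislodges the loosely recruited protein.

You are pulling on Y14 and reading finished mRNA, so your signal already reports deposition. Run the recovered RNA next to a known fraction of input, subtract the tag-only signal and calculate the percentage recovered. Clear enrichment over the intronless RNA means that the extract passes.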